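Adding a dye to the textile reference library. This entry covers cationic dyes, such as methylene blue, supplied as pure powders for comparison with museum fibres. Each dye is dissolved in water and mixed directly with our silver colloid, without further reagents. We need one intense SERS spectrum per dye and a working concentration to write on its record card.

1. Prepare 0.1, 1, 10 and 100 µM mixtures in fresh colloid. The dye drives aggregation, so more can give less signal.
2. Compare one band's area at equal mixture ages, because aggregates keep changing.
3. Look for the strongest long-wavelength aggregate extinction band, allowing for the dye's own absorption. Overdosed mixtures also aggregate, so presence alone is insufficient.
4. Refine around the best signal, since monolayer estimates are too uncertain. Berberine peaks near 1 µM and is severalfold weaker at 10-100 µM, but your dye may differ.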